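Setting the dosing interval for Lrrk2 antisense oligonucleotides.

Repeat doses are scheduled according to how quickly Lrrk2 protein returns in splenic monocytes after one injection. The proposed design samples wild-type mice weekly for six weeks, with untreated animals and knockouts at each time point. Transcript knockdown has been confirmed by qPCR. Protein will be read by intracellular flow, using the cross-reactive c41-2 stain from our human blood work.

The stain was established in human cells, but the animals are wild-type mice. In culture, mouse macrophages have some 80% less LRRK2, so even untreated monocytes may match knockouts, making recovery invisible.

1. Build the time course around BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466). They provide a resolvable myeloid baseline, which a replacement antibody may not.
2. Before dosing, titrate c41-2 on transgenic and knockout spleen, gating live CD45-positive, CD11b-positive cells. Include nontransgenic littermates, because supporting evidence is sparse and you should test endogenous detection yourself.
3. Process knockouts at every harvest and subtract their monocyte median from each transgenic value, because background drifts.
4. Divide treated by untreated specific signal to track recovery. Schedule redosing before this fraction exceeds the project's limit.
5. Label the interval as derived from overexpressing animals, whose recovery may differ. If it will be applied to wild types, verify it by immunoblotting their sorted cells, since negative flow staining cannot establish depletion.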